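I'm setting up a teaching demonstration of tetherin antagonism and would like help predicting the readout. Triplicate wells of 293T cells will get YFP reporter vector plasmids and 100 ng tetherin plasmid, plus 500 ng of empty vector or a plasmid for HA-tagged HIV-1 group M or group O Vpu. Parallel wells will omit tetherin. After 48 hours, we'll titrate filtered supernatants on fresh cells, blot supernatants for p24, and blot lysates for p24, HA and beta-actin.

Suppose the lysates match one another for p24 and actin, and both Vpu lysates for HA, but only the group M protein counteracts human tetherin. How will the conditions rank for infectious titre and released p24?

Tetherin holds budded particles at the cell surface, so infectious titre and supernatant p24 should fall together. A Vpu could look inactive merely through poor expression, but your matched HA signals rule that out, and matched lysate p24 and actin show comparable Gag production and loading. The differences therefore reflect release. Group M Vpu will restore much or all of it, group O Vpu will not, and without tetherin neither has anything to counteract.

Both readouts should rank the same way: all wells without tetherin are highest and about equal, tetherin plus group M Vpu is similar or somewhat lower, and tetherin plus group O Vpu ties with tetherin plus empty vector at the bottom.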